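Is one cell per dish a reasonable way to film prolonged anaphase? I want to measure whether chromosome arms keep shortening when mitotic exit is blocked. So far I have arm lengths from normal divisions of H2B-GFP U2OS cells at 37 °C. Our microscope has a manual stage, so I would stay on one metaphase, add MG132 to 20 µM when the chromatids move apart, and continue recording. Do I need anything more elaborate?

You are using U2OS cells, and that settles the timing in your favour. In this line, 20 µM MG132 added at anaphase onset acts soon enough to preserve some cyclin B, so your manual stage will do.

A more elaborate scheme is needed when the drug's lag is long. With Drosophila S2 cells, addition at onset lets the cell exit normally, so one marks many metaphases, doses them together and keeps those separating about 30–60 minutes later. You have no need for that head start.

Have prewarmed drug ready, watch the plate closely, and dose at the first sign of separation. Addition 1–2 minutes beforehand also works, but waiting 1–2 minutes for an unmistakable gap will lose the cell. Leave the drug in, and confirm that the chromatids remain apart and condensed, without nuclei reforming, well beyond your normal exit time.

Review each whole movie for a return to a metaphase-like arrangement. Compare arm lengths with your untreated divisions too, because persistent Cdk1 activity may itself affect compaction.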